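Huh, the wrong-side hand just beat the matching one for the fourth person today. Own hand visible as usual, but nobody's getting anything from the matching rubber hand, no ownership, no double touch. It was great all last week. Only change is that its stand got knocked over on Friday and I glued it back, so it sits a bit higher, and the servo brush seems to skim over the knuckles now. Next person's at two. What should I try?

My bet is that the raised hand has spoiled the brush contact. If the brush now skims the knuckles while they feel a full stroke along their own finger, sight and touch no longer match, which could remove both ownership and double touch. The wrong-side hand presumably still gets a proper stroke, so it wins by default.

Put the hand back at last week's height, using the wrong-side stand or a photo as a guide. If the glue won't allow that, raise the brush mount by the same amount and pad their own hand and its brush to match. Then run the servo slowly and check that both brushes land together, on the same spot, with the same bristle bend and stroke length. Look for a slipped servo arm or bent brush holder too, in case the fall caught those. A slow-motion phone video will show any mismatch.

The other candidate is that the hand set at a tilt or twist, so it no longer looks like a plausible continuation of their arm. Check from the participant's chair that it lies parallel to the real hand, with the cloth covering the wrist and the repair.

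To tell these apart quickly, borrow a colleague who got the illusion before and stroke both hands manually for a minute or two with identical brushes. If it comes back, the trouble is the servo stroke. If it doesn't, take the hand off the stand, rest it on books in its old position and try again. Once it works, confirm with the servo that the matching hand beats the wrong-side one on ownership, since double touch may be about as strong with either hand even on a working rig.

If that isn't happening by about half past one, rebook the two o'clock or brush manually in every condition and count it as a pilot. Flag everyone run since Friday's fall as affected by an apparatus fault, whatever their ratings, and mark the working height and position so you can check them each morning.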